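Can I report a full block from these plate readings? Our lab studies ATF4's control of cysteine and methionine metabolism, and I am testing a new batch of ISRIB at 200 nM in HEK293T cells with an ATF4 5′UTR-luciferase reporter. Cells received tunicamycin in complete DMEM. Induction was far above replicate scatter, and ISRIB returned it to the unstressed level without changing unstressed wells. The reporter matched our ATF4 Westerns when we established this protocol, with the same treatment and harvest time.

Yes, you can. The reporter is known to overstate ISRIB's effect when cells are starved of cysteine and methionine. There it is weakly induced and can fall to baseline while endogenous ATF4 is only partly reduced, so a validation borrowed from ER stress can mislead.

Your cells were in complete DMEM and the stress was tunicamycin, the very condition in which you compared the reporter with Westerns. The two readouts agree under that stress, and your induction leaves ample room to see a residual response. This batch check needs no additional blot.

Go ahead with the ordinary calculation. Subtract the tunicamycin-plus-ISRIB signal from the tunicamycin signal, then divide by the difference between the tunicamycin and unstressed signals. Do this for each independent experiment and give the mean and spread, along with the fold induction. A value close to one supports saying that the new batch essentially blocks tunicamycin-induced ATF4 reporter activity. State the dose and harvest time, cite your earlier Westerns as the assay's validation, and put the batch into use.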